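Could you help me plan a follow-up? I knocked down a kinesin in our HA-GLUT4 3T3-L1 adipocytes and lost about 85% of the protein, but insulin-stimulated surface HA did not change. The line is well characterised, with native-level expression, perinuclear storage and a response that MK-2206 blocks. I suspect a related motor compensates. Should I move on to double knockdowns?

First repeat the single knockdown in parental adipocytes, measuring endogenous GLUT4. A tagged line can pass all your checks and still largely miss knockdown effects, so for now you know only that the reporter was unaffected. This has been shown directly for just one construct, so test yours before using it further.

1. Deplete your kinesin and about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45, in both lines together. Confirm comparable depletion.
2. Give zero, 1 nM or 100 nM insulin for 20 minutes in bicarbonate-buffered medium.
3. Stain parental cells with LM048, live, cold and glucose-free, before fixing. Stain reporter cells for HA. Measure surface transferrin receptor and total GLUT4 in both.
4. Divide each signal by its non-targeting control. For each cargo and dose, regress reporter-line responses on parental responses.

Keep the reporter if its slope approaches one and the scatter matches replicate noise. If only transferrin receptor agrees between lines, switch to parental cells. If both slopes are flat, check transfection and noise. Pursue compensation if endogenous GLUT4 is also unmoved.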